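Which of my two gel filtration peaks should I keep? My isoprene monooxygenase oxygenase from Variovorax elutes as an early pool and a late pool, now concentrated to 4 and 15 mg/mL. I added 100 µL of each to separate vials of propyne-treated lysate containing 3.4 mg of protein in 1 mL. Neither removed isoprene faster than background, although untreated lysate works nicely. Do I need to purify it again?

Keep both pools and retest each at about 0.34 mg per vial, with further vials at 0.085, 0.17 and 0.68 mg. The rule of thumb is oxygenase mass = 0.1 × lysate protein mass. It is only loosely established, hence the range.

Your late pool went in at 1.5 mg, or about 0.44 mg per mg of lysate protein. Even 0.25 can hide perfectly good enzyme. The lysate provides a small, fixed stock of partners, and overloading it probably sequesters coupling protein, so the total rate falls. You can check for inhibition by comparing mock-treated lysate with and without your largest dose.

Retain the propyne-only control and a buffer blank. Compare the pools by background-subtracted rate per mg added, using only the region where doubling the dose doubles that rate.

If either remains silent, reduce it further or match it with equimolar purified ferredoxin and coupling protein. Then look for two irons per αβγ unit and run a gel that resolves the small γ subunit. An early peak can lack γ, so your pools may have failed for different reasons.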